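If cells are alive, a cell biologist might reasonably think, they are ready for testing. But purified rat insulin-producing cells can lose their ability to divide in response to glucocorticoids within a week of serum-free culture, while remaining viable. The reason is unknown.

Bacteria also bring a past to the bench. Acinetobacter grown without shaking goes on to coat glass more heavily than shaken cells at the same density, probably owing to accumulated chemical signals. Neither viability nor number reveals what cells are primed to do.

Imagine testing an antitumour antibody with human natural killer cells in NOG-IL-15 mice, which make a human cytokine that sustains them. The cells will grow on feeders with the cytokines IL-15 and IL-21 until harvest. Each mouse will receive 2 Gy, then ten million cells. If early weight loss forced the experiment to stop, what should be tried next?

Here too, cells pass directly from preparation to test, with no interval for their state to fade. Expansion stands where the rat cells' wait and the bacterial starter stood, though no common mechanism is implied. The killer cells can make mice lose weight within two days, probably because they remain activated. Donors differ, and radiation aggravates it, so a good antibody might be abandoned untested.

Delay harms the rat assay, but here a deliberate break can help. Wash the cells and withhold every cytokine for the final two to four days, starting with two. This can prevent the loss while retaining engraftment and antibody-dependent killing. Cut irradiation to 0.9 Gy, four days before transfer. The evidence is limited and laboratories disagree, so check daily weights with each donor against mice given radiation alone.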